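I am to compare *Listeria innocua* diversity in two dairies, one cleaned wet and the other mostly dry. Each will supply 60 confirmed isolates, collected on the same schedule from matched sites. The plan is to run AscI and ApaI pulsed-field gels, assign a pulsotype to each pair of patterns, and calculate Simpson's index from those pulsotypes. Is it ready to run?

Unequal sampling is the obvious worry, but the numbers, schedule and sites are matched.

What bothers me is that an isolate needs a complete pair of results to be counted. When a definition is modelled on typical cases, its omissions collect in one atypical group, and the remainder gives a distorted picture. Antibodies against a kinase's target motif are an example: they also detect partial matches, so listing only perfect matches misses real sites on the protein.

My imperfect matches would be isolates with just one readable pattern. It is a particular fact about *L. innocua* that whole clones can type well with AscI and give nothing usable with ApaI. If one dominates a dairy, dropping it leaves the assorted minor strains and inflates diversity. I could credit the cleaning regime with a difference created by my exclusions.

So the plan needs amending. Every isolate with a good AscI pattern stays in, and I'll cluster on that enzyme using Dice similarity, UPGMA and 1.5% position tolerance. An ApaI failure gets one repeat from a fresh plug, alongside a control that ApaI is known to cut. If it fails again while the control cuts and the same plug digests with AscI, "ApaI non-typeable" becomes part of its pulsotype. Those types go into Simpson's index with their full isolate counts.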